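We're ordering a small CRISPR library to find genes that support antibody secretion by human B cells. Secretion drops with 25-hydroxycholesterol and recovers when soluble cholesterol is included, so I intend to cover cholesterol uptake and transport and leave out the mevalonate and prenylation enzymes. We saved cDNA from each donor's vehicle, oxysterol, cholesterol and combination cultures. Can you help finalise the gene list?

Keep those enzymes until you have tested the combination cDNA. Cholesterol can lift the oxysterol's repression of SREBP-2 targets, so your rescue may have restored intermediates too.

Run LDLR, HMGCS1, FDFT1 and DHCR7 on all four cultures. Compute 2^(reference Ct − target Ct) and divide by the matching donor's vehicle result. If expression remains suppressed despite normal secretion, a bypass is likely and your narrower library is reasonable. If expression recovers, include the synthesis and prenylation genes, because the rescue cannot distinguish cholesterol delivery from resumed synthesis or neutralised oxysterol.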